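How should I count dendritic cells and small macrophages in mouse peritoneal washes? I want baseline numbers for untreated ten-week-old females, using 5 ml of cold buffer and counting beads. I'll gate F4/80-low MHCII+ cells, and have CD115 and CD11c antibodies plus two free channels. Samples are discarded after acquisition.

**Best answer:** Beware of letting a single stain name a cell. Selectivity shown in one setting may fail where different things are present to be stained. The dye QUMA-1 marks four-stranded RNA in human cells, yet much of its signal in fixed malaria parasites comes from DNA.

Similarly, treating CD115 as exclusive to macrophages would inflate their number and cut your dendritic cell count by the same amount.

Your CD115+ CD11c+ cells will include both macrophages and apparent conventional dendritic cells. CD64 and CD206 don't resolve them, so spend a channel on intracellular RELMα. Stain the surface, fix, permeabilise, and threshold against a fluorescence-minus-one control. In each mouse, add the RELMα+ double positives to the CD115-only macrophages, and the RELMα− ones to the CD11c-only dendritic cells.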